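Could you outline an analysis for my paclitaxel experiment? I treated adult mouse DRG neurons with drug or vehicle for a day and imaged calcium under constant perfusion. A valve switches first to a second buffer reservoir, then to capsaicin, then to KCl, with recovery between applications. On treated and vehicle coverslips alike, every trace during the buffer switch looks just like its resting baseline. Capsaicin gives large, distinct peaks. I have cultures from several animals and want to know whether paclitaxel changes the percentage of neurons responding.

You can use the standard threshold of the buffer mean plus three standard deviations.

With a chemotherapy pretreatment, I first ask whether the neurons have begun responding to fluid delivery. When they do, the control includes true calcium signals, and a threshold built from it overlooks capsaicin responders unless it is held to a fixed maximum. However, your buffer switch leaves every trace at baseline in both groups. It gives you a valid estimate of noise, so proceed as follows.

1. Identify viable neurons by their morphology and KCl response, applying the same criteria throughout. Do this without knowing the treatment if you can.

2. Subtract the background and smooth all traces in the same way. Confirm that each signal has settled before the next application.

3. For each neuron, take the peak after the buffer switch and subtract the average of the preceding 10 seconds or so. Do the same for capsaicin. Use equally long search windows, because a longer window tends to catch larger noise peaks.

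4. On each coverslip, calculate the mean and SD of the buffer values from all included neurons. Set that coverslip's threshold to mean + 3 × SD, which allows for its own noise level.

5. Count the neurons whose capsaicin value is above the threshold, and express them as a percentage of the viable neurons on that coverslip.

6. Average the coverslips for each condition within each animal. Compare paclitaxel with vehicle using animals as replicates, pairing the values if each preparation supplied both conditions.

7. Report the difference with its confidence interval, along with the numbers of animals, coverslips and neurons. Include representative traces from both groups that span the buffer switch, so readers can see what the threshold was based on.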